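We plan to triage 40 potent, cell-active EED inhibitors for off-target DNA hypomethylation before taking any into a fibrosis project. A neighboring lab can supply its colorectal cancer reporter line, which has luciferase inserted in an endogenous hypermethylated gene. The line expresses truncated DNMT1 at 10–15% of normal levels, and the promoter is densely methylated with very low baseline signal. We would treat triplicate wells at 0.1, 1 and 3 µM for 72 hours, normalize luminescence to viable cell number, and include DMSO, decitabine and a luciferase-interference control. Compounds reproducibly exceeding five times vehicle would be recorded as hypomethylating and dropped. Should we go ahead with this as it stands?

I need a fivefold rise in luminescence to mean loss of DNA methylation, so what else separates a treated well from vehicle? Toxicity and direct effects on luciferase are covered by the normalization and interference control. Seventy-two hours should allow a few divisions for passive demethylation, and decitabine will show whether the line responds in that time.

But every compound here is also a potent, cell-active EED inhibitor, so treated wells will lose PRC2 activity and H3K27me3. Could that alone turn on the reporter? At a densely methylated promoter in an ordinary line, I would expect little effect, because DNA methylation usually holds the gene off without Polycomb. This line, though, has only 10–15% of normal DNMT1, in truncated form. When methylation maintenance is weakened, Polycomb can take on more of the silencing. The dense methylation is somewhat reassuring, but neither it nor the low baseline tells me whether this promoter now needs PRC2 to stay quiet. A very low baseline also means that little transcription is needed to reach five times vehicle.

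None of the controls separates these explanations. Decitabine shows that demethylation is sufficient for a signal, without showing that it is necessary. On-target derepression would be reproducible and dose-dependent too. I don't know that it happens at this locus, but if it does, the rule would preferentially discard the best EED inhibitors and record a liability they may not have.

I would therefore not run this as it stands. I would first test the line with a well-characterized EED inhibitor and a structurally unrelated EZH2 inhibitor, and switch the triage to direct methylation measurement if they activate it. If they leave it silent, the screen can proceed, with compounds dropped only after bisulfite sequencing confirms methylation loss.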